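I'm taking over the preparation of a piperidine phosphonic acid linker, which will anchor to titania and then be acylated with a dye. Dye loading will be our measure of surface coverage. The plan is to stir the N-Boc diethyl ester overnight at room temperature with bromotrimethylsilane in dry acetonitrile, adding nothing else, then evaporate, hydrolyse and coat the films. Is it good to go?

I'm relying on a reactive treatment to change only what I want changed. Such treatments can reach other groups, and the next measurement then describes an altered molecule. Proteins paired through sulfur can appear as single subunits after labelling, probably because the labelling itself splits them.

In my flask, the vulnerable group is the freshly uncovered NH, and ester cleavage supplies ethyl bromide to cap it. An N-ethyl linker should still bind titania but couldn't form the dye amide. I'd blame poor coverage for a fault in the synthesis.

Since ethylation is possible even in an unheated, base-free mixture, I'll add a trap: 3-mercaptopropyl silica, along with triethylamine, which presumably helps the thiol react. My first small batch gets three to four equivalents each of thiol and base, then about eight of bromotrimethylsilane at 0 °C. After room-temperature cleavage, filtration, hydrolysis and desalting, the NMR should show no N-ethyl group before I coat any films.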